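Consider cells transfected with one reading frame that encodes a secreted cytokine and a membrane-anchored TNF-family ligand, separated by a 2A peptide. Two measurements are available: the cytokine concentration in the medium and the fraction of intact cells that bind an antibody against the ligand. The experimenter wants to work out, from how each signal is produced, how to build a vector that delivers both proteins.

The cytokine signal requires translation and secretion. The ligand signal requires membrane insertion with the N-terminus left in the cytosol. Normal secretion therefore cannot establish display.

If the cytokine comes first, the ribosome is already engaged with the translocon when ligand synthesis begins. This might explain why display can collapse, although the mechanism is unproven. If the ligand comes first, insertion begins as it naturally would, at the price of about twenty extra extracellular residues.

Losing display is the greater cost, so default to ligand, 2A, cytokine. Evidence covers only one pair, so take both measurements on both orders for any other.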